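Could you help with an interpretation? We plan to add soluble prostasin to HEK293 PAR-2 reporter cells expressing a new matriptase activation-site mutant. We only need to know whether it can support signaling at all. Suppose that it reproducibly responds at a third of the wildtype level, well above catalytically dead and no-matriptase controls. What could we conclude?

You're using a normally anchored partner in free solution, and interactions often weaken away from their usual surroundings. Purified trimers of the synaptic protein gephyrin, for instance, form no stable complex with shortened collybistin in plain buffer, but do when brain lipids are added.

Matriptase has its own version. Uncleavable R614Q looks dead with soluble prostasin, yet signals about as well as wildtype with coexpressed active, anchored prostasin, probably because it needs a partner in the same membrane.

That error hides activity, however, so it could spoil a yes-or-no answer only if your result were negative. Yours would be positive. The figure of one third might understate the mutant, but a larger figure would give the same answer. Run the soluble assay as planned, and if it comes out that way, conclude that the mutant supports signaling.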